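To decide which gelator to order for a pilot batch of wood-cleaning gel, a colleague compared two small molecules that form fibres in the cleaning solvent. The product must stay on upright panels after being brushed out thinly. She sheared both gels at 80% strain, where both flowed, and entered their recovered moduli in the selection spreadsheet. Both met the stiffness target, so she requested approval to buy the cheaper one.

Hold the order until recovery has been measured at about 700%. Brushing far exceeds 80% strain, and fibrillar gels that flow and heal under mild shear can remain weak after severe shear. Give fresh portions three matched cycles at 100% or 700%, breaking for 10 minutes and probing gently for 50. Calculate 100 × recovered G′ / unsheared G′, exclude slip using another gap, and put the severe-test moduli in the spreadsheet. That strain is only a provisional benchmark, so also brush both onto an upright panel before buying.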